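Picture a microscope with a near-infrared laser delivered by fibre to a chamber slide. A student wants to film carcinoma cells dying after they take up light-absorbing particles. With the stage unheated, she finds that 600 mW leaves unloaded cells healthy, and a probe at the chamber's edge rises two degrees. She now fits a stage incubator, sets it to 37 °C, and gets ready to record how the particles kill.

Her first film could credit the particles with deaths caused by the beam alone. A thermal dose computed for 39 °C looks harmless, but illuminated cells may be hotter than her probe. Starting warm can leave them tolerating only a third to a fifth as much power, so she should assume 600 mW now injures them. That factor is poorly established across instruments, so she checks. She exposes unloaded chambers at 37 °C to 60, 120, 180, 240 and 300 mW, compares next-day survival with warm, unlit chambers, and works below the first decline.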